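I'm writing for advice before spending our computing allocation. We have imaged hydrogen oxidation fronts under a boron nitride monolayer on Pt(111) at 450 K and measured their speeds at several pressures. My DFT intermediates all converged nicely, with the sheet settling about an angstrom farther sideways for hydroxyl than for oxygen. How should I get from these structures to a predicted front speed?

That sideways movement means the entire sheet is repositioning for each intermediate. Your real film may be anchored over unreacted platinum, and its position could alter a barrier by a large fraction of an electronvolt.

Keep your relaxed structures as one extreme. For the other, rebuild each state from the optimized starting geometry with x and y locked for all film atoms. Let their heights, the adsorbates and the upper platinum relax. Locking heights too would probably add artificial repulsion.

Spend the allocation on nudged elastic bands for both sets and a bare reference. Cover hydrogen entry and water departure through plausible openings as well as the surface chemistry. Never combine energies across sets.

Obtain constants from k = (k_BT/h) exp(−ΔG‡/k_BT), with site area and pressure factors, and solve your front model twice. Rescale each step equally in both directions. If the speed responds mainly to entry, disagreement over water formation may not matter. Quote a range wherever the predictions differ. Absolute rates can miss by orders of magnitude, so your speeds may not distinguish the treatments.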